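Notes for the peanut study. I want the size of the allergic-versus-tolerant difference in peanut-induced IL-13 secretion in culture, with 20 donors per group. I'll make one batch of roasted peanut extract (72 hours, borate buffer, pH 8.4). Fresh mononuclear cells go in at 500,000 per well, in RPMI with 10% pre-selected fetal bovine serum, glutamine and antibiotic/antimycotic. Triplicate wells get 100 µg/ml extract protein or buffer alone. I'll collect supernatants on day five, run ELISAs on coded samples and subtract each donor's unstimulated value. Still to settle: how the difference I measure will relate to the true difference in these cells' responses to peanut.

If I ended up with a wrong difference despite clean controls, I would look first at something present only in the extract. Buffer wells cannot reveal endotoxin from the peanuts or the long extraction, although subtraction largely handles background from the medium.

Could endotoxin create my result? It mainly drives monocytes to release TNF, IL-6 and IL-1, and is a poor direct stimulus for IL-13. Day-five IL-13 should come chiefly from peanut-specific memory Th2 cells. Both groups receive the same batch, so any small additive effect should mostly cancel. To mislead me seriously, endotoxin would have to induce substantial IL-13 preferentially in one group, or strongly suppress the recall response. Some modulation is plausible, but that much seems unlikely without heavy contamination. I can keep the extraction cold and check the batch's endotoxin once.

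I also wonder whether roasting leaves too little soluble allergen. It reduces extraction yield, but I dose by extracted protein, and T cells recognise processed peptides, so 100 µg/ml should be ample.

I expect my measured difference to approximate the true difference in these cells' IL-13 responses under these culture conditions, with allergic donors higher and no major systematic distortion. I would proceed as planned.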